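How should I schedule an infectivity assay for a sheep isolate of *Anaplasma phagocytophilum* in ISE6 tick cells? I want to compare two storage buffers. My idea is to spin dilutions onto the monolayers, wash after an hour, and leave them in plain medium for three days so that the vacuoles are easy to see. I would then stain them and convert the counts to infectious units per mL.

**Best answer:** A vacuole count measures the inoculum only while the original vacuoles remain full and no new ones have formed. *Anaplasma* can empty its vacuoles and reinfect neighboring cells, but the timing in your system is not established. Find when infectious progeny reach the medium, and first try 105 µM chloramphenicol from two hours earlier until fixation. Using sparse, matched infections, fix one set at drug addition, then treated and vehicle sets at counting time. If all three agree without emptied vacuoles, omit the drug. If only the treated count matches the early one, use it for both buffers.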